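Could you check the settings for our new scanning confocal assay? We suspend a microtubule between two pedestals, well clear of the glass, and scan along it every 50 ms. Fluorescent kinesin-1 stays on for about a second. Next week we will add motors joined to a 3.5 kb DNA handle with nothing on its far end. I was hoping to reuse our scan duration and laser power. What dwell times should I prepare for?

Most people would work out the viscous force on the handle, get a tiny fraction of a piconewton, and keep their settings. However, the handle also makes a detached motor diffuse about ten times more slowly, which gives it more opportunity to land again. Diffusing tens of nanometers takes x²/(2D), where x is distance and D is the diffusion coefficient. That is under a millisecond, so your scanner would draw consecutive runs as one line, just as a camera would.

Prepare for dwells near 1.5 s. Choose scan duration, laser power and microtubule span so that you would still capture the longest events if the mean reached 2 s.

This estimate has limited support, and rebinding is an inference, so measure the effect on your instrument. Give the handle a second color, fit handle-bearing and bare motors from the same scans with one minimum duration, and bootstrap the ratio of their means.

If you later pull the handle taut, discard the estimate. Recoil then turns detachments into backward slips, which you can count if they are large enough to resolve.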